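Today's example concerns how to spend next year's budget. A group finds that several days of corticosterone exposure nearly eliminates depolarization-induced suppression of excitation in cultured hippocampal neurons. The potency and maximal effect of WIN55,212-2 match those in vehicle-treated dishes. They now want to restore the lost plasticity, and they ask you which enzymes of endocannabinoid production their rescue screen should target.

Test 2-AG and THC before choosing any enzyme. The screen assumes healthy CB1 receptors, yet a powerful agonist like WIN can retain its whole curve despite severe functional loss, probably through receptor reserve. In treated and vehicle dishes, compare inhibition by roughly 0.1–10 µM 2-AG, the natural ligand, and 0.01–1 µM THC, a partial agonist, stimulating every ten seconds. If both are weakened, aim the rescue at CB1 signaling. If both are preserved, pursue supply. This masking isn't seen consistently across laboratories, so let those recordings decide whether it applies.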